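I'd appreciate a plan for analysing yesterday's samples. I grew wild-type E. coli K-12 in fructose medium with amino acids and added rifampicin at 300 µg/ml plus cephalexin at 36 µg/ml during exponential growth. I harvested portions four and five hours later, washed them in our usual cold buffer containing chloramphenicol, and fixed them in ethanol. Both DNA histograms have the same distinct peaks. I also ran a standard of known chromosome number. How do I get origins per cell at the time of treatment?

You can use the ordinary weighted average of these histograms.

Chloramphenicol raises a concern when it is the drug relied on to stop initiation. In that role it can let origins go on firing for longer than rifampicin does, so even a clean histogram gives only an upper bound. The evidence is not consistent across labs, and if you ever use it that way, check it by dividing one culture between the two drugs, with cephalexin in both.

Your cells first met chloramphenicol in the wash, after at least four hours in rifampicin. It had no part in setting their chromosome numbers, so proceed as usual.

1. Gate on single cells, excluding debris and clumps. Two cells stuck together would otherwise be counted as one with extra DNA.
2. Use your standard, stained and measured under the same settings, to assign a chromosome number n to each peak.
3. Overlay the four-hour and five-hour histograms for your records. Their agreement, along with the distinct peaks, is your evidence that the forks finished. A qPCR origin-to-terminus ratio near one would settle any doubt, but nothing you describe calls for it.
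4. Divide the number of cells in each peak by the total across peaks to obtain f(n).
5. Compute mean origins per cell as Σ n·f(n). For peaks at two, four and eight, that is 2·f(2) + 4·f(4) + 8·f(8).
6. Report the mean and peak fractions with the medium, temperature, drug concentrations and incubation time. Treat the two harvests as samples of one culture, since they are not independent replicates.

The result carries the standard assumption that rifampicin and cephalexin stopped initiation and division promptly, which is a reasonable working approximation for your wild-type strain. You can report it as origins per cell at drug addition, with no correction for the wash.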